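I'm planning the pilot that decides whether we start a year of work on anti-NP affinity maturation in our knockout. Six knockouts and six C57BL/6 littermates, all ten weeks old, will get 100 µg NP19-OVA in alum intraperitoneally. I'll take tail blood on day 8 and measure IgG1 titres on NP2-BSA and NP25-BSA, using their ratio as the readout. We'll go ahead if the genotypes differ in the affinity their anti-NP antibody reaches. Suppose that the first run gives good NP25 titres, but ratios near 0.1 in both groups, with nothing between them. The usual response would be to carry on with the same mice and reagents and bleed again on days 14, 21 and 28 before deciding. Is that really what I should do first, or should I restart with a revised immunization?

A ratio near 0.1 on day 8 is what a normal early response should give. Germinal centres have only recently formed, and serum antibody comes largely from early plasmablasts carrying few mutations. High-affinity IgG1 accumulates over the following weeks. Even a knockout with severely defective maturation could therefore match its littermates at this point, and the decision concerns the affinity eventually reached.

Restarting would make sense if the immunization could not reveal a later difference. Failed priming is excluded by the good NP25 titres, which also show that T cell help and switching to IgG1 have occurred. A generous dose of highly substituted carrier could in principle relax selection, but 100 µg of NP19-OVA in alum is within the conventional range for driving maturation, and a low early ratio is no evidence of relaxed selection. A single injection normally sustains germinal centres for several weeks, so no boost is needed, and adding one would mix memory recall into the readout. The C57BL/6 background also suits the assay, since its characteristic anti-NP response gains substantial affinity through somatic mutation.

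The plates are the other possible weakness. A poor NP2-BSA coat could hold every ratio down, but there is no unexpected result here for such a fault to explain. NP2 and NP25 are well separated in valency, and a starting ratio of 0.1 leaves plenty of room to rise. A ratio already near one would have been more worrying. Six mice per group could miss a subtle effect, but that is reasonable for a pilot seeking a difference worth a year of work, and serial samples show each animal's trajectory. A restart would spend new mice and time only to reach the same uninformative early stage.

Carry on with the same mice and reagents, bleed on days 14, 21 and 28, and decide from the later ratios. Keep frozen serum from each bleed so that the time course can be compared in one assay run. Confidence in this course is high, and the control ratios should rise clearly by days 21 to 28, while the knockout's behaviour remains an open question.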